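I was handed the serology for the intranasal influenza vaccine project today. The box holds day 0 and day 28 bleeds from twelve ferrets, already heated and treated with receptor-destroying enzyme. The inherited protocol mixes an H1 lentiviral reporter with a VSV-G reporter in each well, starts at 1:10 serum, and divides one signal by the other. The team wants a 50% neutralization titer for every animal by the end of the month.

These are ferret sera, and VSV-G is in my denominator. Serum from this species can knock that envelope down nonspecifically, even with the pretreatment already done. If only half my standard survived, a true H1 infectivity of 35% would appear as 70%, and I would report too low a titer.

I'll request a standard carrying RdPro, the modified RD114 envelope. There isn't much evidence behind it, so I'll first try both standards with a few day 0 and day 28 pairs, on our cells and backbone, from 1:10 through the last dilution. For each, I need 100 × (serum signal − background) / (no-serum signal − background). I'll accept a standard only if it sits around 100%, within the no-serum replicate spread, and shows no slope. If both sink, I need to look into toxicity or general inhibition.

Should RdPro not arrive and VSV-G prove sensitive, I'll drop the ratio and reference H1 to its no-serum wells. Each animal's day 0 bleed will then be my test of specificity.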